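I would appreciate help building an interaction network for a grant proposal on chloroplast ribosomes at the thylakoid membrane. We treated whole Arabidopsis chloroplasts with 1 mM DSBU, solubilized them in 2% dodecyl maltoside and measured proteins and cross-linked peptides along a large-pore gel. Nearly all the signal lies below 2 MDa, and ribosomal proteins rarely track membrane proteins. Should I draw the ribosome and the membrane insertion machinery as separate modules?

Hold off on the network, because the assemblies joining those modules may never have dissolved. After DSBU, dodecyl maltoside recovers little beyond 2 MDa, and digitonin also extracts poorly.

Repeat the 1 mM DSBU treatment, then use 1% SDS, letting the cross-links preserve associations. Leave out all Coomassie and put 0.1% SDS in the large-pore gel's cathode buffer. Since experience with this is limited, confirm that high-mass iBAQ and cross-link counts improve and that the signal requires DSBU. Draw edges from comigration supported by interprotein links, and leave missing connections unresolved.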